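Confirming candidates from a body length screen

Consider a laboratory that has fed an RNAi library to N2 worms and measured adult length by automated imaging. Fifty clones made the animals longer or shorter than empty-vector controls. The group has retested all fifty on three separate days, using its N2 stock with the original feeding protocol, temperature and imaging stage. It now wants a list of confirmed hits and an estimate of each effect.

The direction of an RNAi effect can depend on how deeply the gene is depleted and which tissues are reached. This matters when hits move from an enhanced strain, such as eri-1, into wild type. Many then weaken, but a few may reverse strongly and deserve their own dilution and tissue-specific experiments.

In this example, both rounds used N2 under the same conditions. Nothing has systematically changed the depth or reach of silencing, so ordinary replication analysis applies.

1. Average the worm lengths on each plate. Animals sharing a plate also share food and handling, so they are not independent replicates.
2. For each clone and day, calculate log2(mean knockdown length/mean empty-vector length), using that day's controls.
3. Average the three daily values. Calculate the standard error as their standard deviation divided by √3. The 95% confidence interval is the mean plus or minus 4.30 standard errors.
4. Test each mean against zero with a t test, and adjust for the fifty comparisons, for example with the Benjamini-Hochberg procedure.
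5. Confirm clones that pass the chosen threshold in their original direction. List the others as unconfirmed, remembering that a wide interval does not demonstrate the absence of an effect.
6. Verify the inserts of confirmed clones, and report effect sizes from the retest alone.

Expect the retest effects to be somewhat smaller on average. The candidates were chosen for extreme measurements, and the chance contribution to those extremes does not repeat. This is also why the screening values are left out of the final estimates.

A clone with little real effect may land just across zero, which is reasonably read as sampling variation. Should a large contradiction appear, check the plate labels and clone identity, then repeat the measurement. There is no reason here to forecast a separate class of reversed hits, and the confirmed list can go forward to routine follow-up.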